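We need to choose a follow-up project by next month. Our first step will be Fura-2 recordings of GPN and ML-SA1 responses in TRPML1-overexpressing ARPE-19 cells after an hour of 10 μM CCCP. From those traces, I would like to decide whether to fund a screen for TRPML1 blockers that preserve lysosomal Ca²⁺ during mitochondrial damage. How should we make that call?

These traces arise in different ways. GPN frees lysosomal Ca²⁺ independently of TRPML1 and roughly tracks the store. ML-SA1 acts through the channel, so its peak reflects channel number, gating and cytosolic clearance as well as supply.

After your treatment, expect less response to GPN and more to ML-SA1, with oxidant-sensitized channels the probable reason for the increase. The larger peak therefore gives no assurance that the store is intact. Nor does the combination justify your screen. Leaking channels could lower the GPN signal, but so could ATP loss unrelated to TRPML1.

First, record both responses against vehicle on separate sister coverslips, using Ca²⁺-free solution with 1 mM EGTA. Because that pairing has not been verified by direct store measurement, next measure Ca²⁺ inside the lysosomes, accounting for any effect of pH on the sensor. Then repeat that measurement with TRPML1 activity blocked, including a blocker-only control.

Fund the screen if luminal Ca²⁺ falls with CCCP and the fall requires TRPML1 activity. Otherwise, hold the money.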